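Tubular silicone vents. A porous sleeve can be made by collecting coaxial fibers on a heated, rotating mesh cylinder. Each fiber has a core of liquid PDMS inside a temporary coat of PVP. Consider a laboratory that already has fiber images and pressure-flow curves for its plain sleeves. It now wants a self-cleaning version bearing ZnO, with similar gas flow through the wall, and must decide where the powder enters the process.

The network should be permanent before it meets the powder. Blending ZnO into the PVP saves an operation, but can yield a tube with an almost sealed wall. The coat supports each fiber regardless of the state of its core, so merging shows only after the coat is dissolved. A residue of around 1 wt% oxide is no assurance of safety. Hindered crosslinking and mixing of the layers are possible causes, though neither is established.

Collect oxide-free fibers at 100 °C, hold them there for 24 hours, and strip the PVP with three changes of ethanol. Submerge the supported sleeve in isopropanol carrying 0.1–0.35 mg/mL ZnO, enough to supply 4–14% of the fiber mass. Bath volume equals ZnO mass divided by concentration, so a 200 mg sleeve dosed at 10% needs 80 mL at 0.25 mg/mL. Give every side two hours of 365 nm light at 5 mW/cm², then rinse and dry.

Because the evidence comes from one formulation, confirm the outcome by comparing finished pressure-flow curves with those of several plain sleeves.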